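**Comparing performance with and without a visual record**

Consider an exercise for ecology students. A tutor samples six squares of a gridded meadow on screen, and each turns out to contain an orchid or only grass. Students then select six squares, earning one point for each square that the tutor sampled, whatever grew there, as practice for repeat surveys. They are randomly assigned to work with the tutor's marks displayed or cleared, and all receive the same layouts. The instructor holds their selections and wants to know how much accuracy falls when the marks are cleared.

Begin by establishing what earns a point. When learners are supposed to find rewards, hiding a demonstration can lead a minority to reproduce it whole, unsuccessful choices included, even with practice and a sound grasp of the instructions. They lose rewards while remembering every location. A group mean makes this look like forgetting, so in those tasks each person's strategy must be classified before the gap is attributed to memory.

In this exercise, points are given for returning to the tutor's squares. Selecting a sampled square of grass is correct, and a student who copies everything achieves a perfect score. Exact copying cannot depress either group's result, and the conventional comparison is appropriate.

1. Score each round as the number of the tutor's squares selected, from zero to six. Give orchid squares and grass squares equal credit.

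2. Average the rounds for each student. Rounds from one person are related, so the student is the unit of analysis.

3. Plot these averages by condition, checking for recording faults and for scores bunched at the maximum, which is likely when the marks remain displayed.

4. Subtract the cleared group's mean from the displayed group's mean. This is the number of correct squares lost per round.

5. Calculate the standard error as √(s₁²/n₁ + s₂²/n₂), where s is the standard deviation of student averages in a group and n is its number of students. Form a 95% Welch interval, which extends about two standard errors either side in reasonably large groups. If scores are strongly skewed, check it by resampling students within each group.

6. Report both means, their difference and the interval.

Keep students who reproduce every square in the analysis, since they are doing what was asked. The difference can be read as the cost of relying on memory for this grid, viewing time and delay.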